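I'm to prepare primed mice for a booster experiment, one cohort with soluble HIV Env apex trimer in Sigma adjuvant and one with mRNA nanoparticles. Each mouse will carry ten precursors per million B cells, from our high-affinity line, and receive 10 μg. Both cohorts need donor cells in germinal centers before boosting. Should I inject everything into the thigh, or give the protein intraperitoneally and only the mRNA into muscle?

Weak binding would be my first worry, except that these are the high-affinity cells.

What bothers me more is making two very different preparations use the same delivery. Each has its own working range, and a common choice can fall outside one of them. I remember that bacterial mutants can seem to lose indole's protection against an antibiotic when they simply need a different dose from the parent strain.

My borrowed setting would be the thigh, which suits mRNA. This protein formulation barely primes rare precursors there, although the same dose works intraperitoneally. Perhaps the trimer loses its shape in muscle, but that's untested. Either way, I'd be boosting almost unprimed mice and blaming the booster.

So I'll mix 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, and inject it intraperitoneally 24 hours after transfer. On day 13, I'll check spleens from a few of those mice, and inguinal nodes from a few mRNA mice and a small intramuscular protein group kept as a route control.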